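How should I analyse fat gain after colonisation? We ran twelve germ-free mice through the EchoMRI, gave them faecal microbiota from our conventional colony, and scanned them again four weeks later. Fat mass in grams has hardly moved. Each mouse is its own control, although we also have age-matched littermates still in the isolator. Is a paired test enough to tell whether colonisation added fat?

**Best answer:** No, because colonisation also shrinks the caecum. EchoMRI seems to count a variable share of the huge germ-free caecum as fat, so an inflated baseline could hide a real gain. Subtracting caecal weight from body weight leaves that reading wrong, and rescanning without the caecum can raise readings in conventional mice. Cull the colonised mice alongside their germ-free littermates. Have one person remove the caeca and a blinded colleague weigh the interscapular brown, inguinal and visceral fat, then compare those weights. Evidence is limited, so check by plotting final scans against summed depots by group.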